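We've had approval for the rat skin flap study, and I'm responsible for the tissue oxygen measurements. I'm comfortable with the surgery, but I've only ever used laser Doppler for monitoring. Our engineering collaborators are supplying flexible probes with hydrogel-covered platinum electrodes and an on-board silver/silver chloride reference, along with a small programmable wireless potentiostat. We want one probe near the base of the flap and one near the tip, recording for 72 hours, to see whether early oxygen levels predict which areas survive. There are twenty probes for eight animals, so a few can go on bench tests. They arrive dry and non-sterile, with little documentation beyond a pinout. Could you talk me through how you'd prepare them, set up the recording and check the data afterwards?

I'd allocate sixteen probes to animals and four to the bench, and complete a 72-hour rehearsal before any surgery.

1. Ask the engineers about gel composition and thickness, sterilisation tolerance and whether there is a separate counter electrode. Passing current through a small reference can exhaust it.

2. Inspect the bench probes and soak them overnight in PBS. At 37 °C, sweep from 0 to -0.8 V and choose the mildest potential on the oxygen plateau, usually near -0.6 V.

3. Start with a 1 to 2 second pulse every 15 minutes, averaging the final tenth and resting at open circuit. If the gel is thick poly(2-hydroxyethyl methacrylate), or pHEMA, start hourly instead, because the current can grow as pulses add up, mimicking improving oxygenation. Calibrate on your chosen schedule at 0, 2, 5 and 21% oxygen, since the tip may approach zero.

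4. Rehearse with sterilised probes, checking battery life and radio range. Use protein-free buffer first, since your probes may or may not drift upward and fouling could hide it. Read one only at the start and end to separate ageing from measurement-induced drift. Aim for under 10% change, and pulse less often if only the active probes drift. Then test fouling with sparse pulses in protein-containing buffer, keeping one probe in plain buffer.

5. Low-temperature ethylene oxide on dry probes, with full aeration, is my first choice if the bench probes tolerate it. Avoid autoclaving, and remember that ethanol doesn't sterilise. Then hydrate and calibrate each implant aseptically.

6. Fix probes at standard distances, sensing face against the flap, without trapped air or clot. Add strain relief and chew protection. Record temperature at both sites, since sensitivity changes by a few percent per degree.

7. If your approval covers it, give a brief oxygen challenge, long enough for the gel to respond and with a few extra readings. The base should respond, while a silent tip may be truly ischaemic, so compare with Doppler. Log inspired oxygen and recovery time.

8. Photograph daily and score survival blind. Record after euthanasia for an in situ zero, check probe positions, then rinse and recalibrate.

Afterwards, inspect raw transients for clipping, jumps and dropouts, and apply exclusion rules set beforehand. Predefine one predictor, such as mean oxygen at 2 to 6 hours, and analyse with and without drift correction. You have eight independent animals, and position itself predicts necrosis, so check whether oxygen distinguishes outcomes among the tips.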